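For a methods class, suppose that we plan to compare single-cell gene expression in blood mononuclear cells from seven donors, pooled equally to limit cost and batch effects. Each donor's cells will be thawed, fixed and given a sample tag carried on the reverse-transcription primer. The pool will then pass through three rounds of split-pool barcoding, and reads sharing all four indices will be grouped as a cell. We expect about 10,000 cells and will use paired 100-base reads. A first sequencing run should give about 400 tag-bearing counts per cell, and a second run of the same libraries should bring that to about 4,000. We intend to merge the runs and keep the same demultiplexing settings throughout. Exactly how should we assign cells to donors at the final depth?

What actually identifies the donor? The tag enters on the reverse-transcription primer before pooling, so it is covalently part of each cDNA. It is also one of the four indices defining a cell, so every reconstructed cell has exactly one tag.

Could deeper sequencing make cells appear positive for several donors? Going from 400 to 4,000 counts is a 4,000/400 = 10-fold rise, which could push background over a fixed threshold with separately counted antibody tags. Here, however, reads with another tag form another group, leaving no competing counts within a cell.

Could the primer do anything after pooling? Leftover primer has little opportunity to extend once the cells are washed, but leaked cDNA might travel with another cell and acquire its three split-pool barcodes. That would produce a small extra group, which could pass a fixed cell-calling cutoff at greater depth. It would not relabel the real cell.

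What if two cells stick together after fixation or follow the same route through the wells? If their donors differ, their tags separate them. If they share a donor, they form a doublet whose donor is still correct.

Does merging the runs distort anything? They sample the same libraries, so the indices keep their meaning, and repeated molecules collapse when deduplicated together.

What would I do, then? I would merge the reads, apply the same barcode matching rules, discard ambiguous indices, group by all four and deduplicate. I would assign each cell by direct lookup of its reverse-transcription tag in the donor table, with no tag-count threshold or classifier. I am highly confident that real cells will keep their first-run assignments. My one precaution is to set the cell-versus-background cutoff from the merged barcode-rank curve, so that small stray groups are not promoted to cells.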